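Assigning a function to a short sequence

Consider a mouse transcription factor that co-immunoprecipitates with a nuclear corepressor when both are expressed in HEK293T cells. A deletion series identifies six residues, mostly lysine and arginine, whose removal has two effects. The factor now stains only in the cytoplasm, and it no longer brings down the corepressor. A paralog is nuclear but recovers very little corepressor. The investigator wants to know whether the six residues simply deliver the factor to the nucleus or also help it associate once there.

Answering this requires a mutant that enters the nucleus by means of its own, slightly altered motif. It is tempting to attach a viral nuclear localization signal (NLS) to the deletion and read restored association as proof of an import-only role. However, this supplies a second basic motif, which may replace the first in binding. Rescue can therefore succeed even when the native motif contributes to association, and a distant attachment site is no protection. An all-alanine replacement has the same weakness, because it destroys import and needs the same rescue.

1. Align the motif with the four-residue core of the classical monopartite NLS. Importin depends on the basic first, second and fourth residues and is most tolerant at the third. For a bipartite or nonclassical signal, identify its own tolerant positions first.
2. Substitute only the third residue, adding no other NLS. Make one alanine mutant and one milder mutant. Here, the poorly binding paralog's NLS can supply the alternative third residue.
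3. Confirm by imaging that each mutant remains nuclear.
4. Compare corepressor recovery by the mutants, the wild type and the deletion.
5. Convert the paralog's own NLS into the factor's motif, verify unchanged localization, and look for increased association. Try each candidate site, since an adjacent folded domain may block access.

A mutant that stays nuclear but loses the corepressor implicates the motif beyond import, whatever the rescue shows. A gain in the paralog adds support, although failure says little. Mutants that still associate show only that those changes are tolerated, since the basic residues could do both jobs. With rescue data alone, report the binding role as unresolved.

The evidence for this approach is narrow. How often rescue misleads is unknown, and substitution by the added NLS is an untested explanation. Flanking regions may also contribute, and these assays establish neither direct contact nor importance in the mouse.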